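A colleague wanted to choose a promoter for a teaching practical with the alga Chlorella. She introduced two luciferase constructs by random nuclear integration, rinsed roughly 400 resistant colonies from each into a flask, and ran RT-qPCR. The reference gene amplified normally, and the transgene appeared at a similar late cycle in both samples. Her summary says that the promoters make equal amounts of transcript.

That conclusion is premature, because she has not counted how many colonies express. In Chlamydomonas, the share ranges from under 5% to about 80% and is often a minority. Silent cells can push a pool's transcript signal toward background, making different constructs look equal by RT-qPCR even when luciferase separates them. Support for this is slim, reports are mixed, and it may not carry over to Chlorella.

She should first compare her late signals with untransformed and no-reverse-transcriptase controls. Next, she should assay the same number of random clones per promoter, perhaps 160, subtracting parental luminescence and dividing by chlorophyll fluorescence.

If few light up, she should expand and recheck the best five per promoter, then prepare DNase-treated RNA from each. Separate extractions will show whether mRNA follows activity. The fold change is 2^(−ΔΔCq), where ΔΔCq is the difference between promoters in transgene Cq minus reference Cq. Her summary should call this a comparison of top expressers and separately state the fraction expressing and whole-pool activity. If most clones of both constructs express, her original pools may be adequate.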